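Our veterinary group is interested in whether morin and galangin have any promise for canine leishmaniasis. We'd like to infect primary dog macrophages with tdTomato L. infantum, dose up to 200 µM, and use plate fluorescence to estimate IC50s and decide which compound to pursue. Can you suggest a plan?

Base the choice on amastigote counts. With tdTomato L. amazonensis in RAW 264.7 cells, both compounds elevate background at tens of micromolar and can look inactive while working. Scant evidence suggests washes and blanks are no cure. Whether your species and primary cells behave likewise is unknown, so compare uninfected dog macrophages given compound or vehicle, and use fluorescence only where they show no appreciable added signal. Meanwhile, stain infected cultures with Diff-Quik, score 200–500 cells each, and calculate percent infected × amastigotes per infected cell. Take as your IC50 the fitted dose that halves the untreated value.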